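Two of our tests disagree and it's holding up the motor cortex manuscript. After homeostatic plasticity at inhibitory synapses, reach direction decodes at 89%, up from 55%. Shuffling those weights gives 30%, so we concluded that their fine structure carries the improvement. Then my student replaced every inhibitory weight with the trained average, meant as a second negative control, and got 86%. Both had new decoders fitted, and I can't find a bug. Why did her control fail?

Her control didn't fail. It shows that uniform inhibition at the trained strength recovers 31 of your 34 points, so fine structure contributes little at most on this task, and the conclusion needs changing.

The two tests differ because averaging removes weight variability, whereas shuffling keeps it and puts it in the wrong places. If the trained weights are broad or heavy-tailed, shuffling gives some cells far too much inhibition and others too little. The clue is that 30% is well below your untrained 55%, so the shuffle does damage beyond undoing learning.

To confirm this, compare each cell's summed inhibition and firing rate across conditions, looking for silent cells, runaway cells or bursts after shuffling. Then shuffle only among each cell's incoming inhibitory synapses, which should preserve most of the performance. If it doesn't, check whether large weights have landed on highly active interneurons. Also make sure the shuffle moved only existing connections, since permuting the zeros rewires the network, and that plasticity was off during her test.

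For the manuscript, add a never-trained network with its initial random inhibitory weights scaled to the trained mean, checking that rates, irregularity and correlations match the trained network's. This tests whether the right excitation/inhibition balance suffices without any learned arrangement. Sweep the uniform weight from its initial value to beyond the trained mean, and compare 89% with 86% across about ten paired seeds before interpreting that gap. I'd write that homeostatic plasticity improves decoding mainly by setting the overall level of inhibition, and make her control a main result.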